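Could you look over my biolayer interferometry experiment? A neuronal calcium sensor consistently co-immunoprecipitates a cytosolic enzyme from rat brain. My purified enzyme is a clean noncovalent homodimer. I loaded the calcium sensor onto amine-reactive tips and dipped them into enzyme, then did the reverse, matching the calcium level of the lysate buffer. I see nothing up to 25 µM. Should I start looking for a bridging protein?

Try the enzyme as a monomer first. Your bait may catch free subunits in brain lysate at a site that dimerization covers. That site would be hidden in both of your layouts, on a tip just as on an SPR chip.

Couple a small amount of enzyme to lightly activated tips, aiming for one anchor per dimer, and measure the loading shift in buffer after quenching. Dip for 30–60 seconds in 10 mM glycine at pH 3, then return to assay buffer. Lower the pH toward 2 only until the enzyme's shift levels off at about half. Interferometry reports optical thickness, so the ratio is approximate, but you need that plateau before trusting a negative.

Now dip into bait at 0.05–25 µM. Include wells of an unrelated analyte, and test bait on tips carrying an unrelated acid-treated protein. These controls matter because the idea has little precedent and acid can make proteins sticky or unfold them permanently.

If binding is specific and grows with concentration, record a monomer interaction. If verified monomers are also blank, look for your bridging protein.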